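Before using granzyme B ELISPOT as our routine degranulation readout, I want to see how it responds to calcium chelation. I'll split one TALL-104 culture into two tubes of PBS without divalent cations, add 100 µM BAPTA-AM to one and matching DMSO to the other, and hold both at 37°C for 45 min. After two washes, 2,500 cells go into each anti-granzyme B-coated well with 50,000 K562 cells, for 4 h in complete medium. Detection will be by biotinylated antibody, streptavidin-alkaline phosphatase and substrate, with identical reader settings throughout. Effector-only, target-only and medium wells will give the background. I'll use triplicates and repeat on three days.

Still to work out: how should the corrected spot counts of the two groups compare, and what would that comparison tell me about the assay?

A spot requires granzyme B to leave a granule, exit the cell and be captured nearby. Target-triggered granule fusion needs a rise in cytosolic calcium, which BAPTA buffers. Once esterases cleave the AM groups, the chelator stays largely trapped through your washes, so the targets and detection chemistry see very little. Calcium from the complete medium and gradual dye leakage could allow some recovery over four hours, but such heavy loading should still strongly blunt release.

Could fewer spots simply mean dead effectors? The dose is high, but explaining a fall of, say, 80% would require about that fraction to die before meeting targets. That is unlikely after 45 minutes of loading, since degranulation starts soon after contact. A viability count after washing and at four hours will size any contribution. Granzyme leaking from damaged cells should also show in effector-only wells, so subtract each treatment's own background.

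Expect far fewer corrected spots with BAPTA-AM than with DMSO, possibly close to background, with any survivors fainter. With comparable viability, this shows that the target-induced signal reflects calcium-dependent secretion and supports using the assay as your degranulation readout. The percentage drop describes cells releasing detectable granzyme, rather than the total amount released.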